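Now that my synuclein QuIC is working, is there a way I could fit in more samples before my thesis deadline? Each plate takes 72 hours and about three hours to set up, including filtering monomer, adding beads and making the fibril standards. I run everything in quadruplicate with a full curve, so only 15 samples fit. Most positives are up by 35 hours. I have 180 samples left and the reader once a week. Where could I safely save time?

Your biggest safe saving is the standard curve. Standards and controls currently take 36 wells, and you need twelve weeks. Cut them to twelve wells (four negative matrix controls, four weak positives and four mid-range positives) and you fit 21 samples in quadruplicate, finishing in nine weeks without changing your positivity rule.

That is enough for positive or negative calls and for monitoring lag times between plates. If you need concentrations, first check that your previous curves agree, then keep three standard levels and a negative in quadruplicate. That fits 20 samples and still takes nine plates. Run a full curve whenever the monomer or fibril batch changes.

If nine weeks is too long, triplicates with twelve control wells give 28 samples per plate and seven weeks. Test this on your existing data by dropping each replicate in turn and seeing how often calls change. Fix the rule beforehand, for example two of three is positive and one of three is repeated. I'd avoid duplicates or pooling, since both risk missing weak positives.

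Shortening the run only helps if it lets you fit two plates into your booking. If you could get about four consecutive days, two 48-hour runs would finish the quadruplicates in five weeks. Reanalyse your old plates at 48 hours first, because the late positives are the ones you would lose. Otherwise, keep 72 hours. I wouldn't switch to 384 wells or change the temperature or shaking now, as revalidation could eat the saving.

For setup, preload beads into plates and seal them, prepare plate maps and sample aliquots beforehand, freeze single-use controls, and dispense master mix with a multichannel. Make fibril standards and weak fibril controls fresh from concentrated stock unless you've checked that frozen ones give the same lags. Snap-freezing fibrils diluted in water can make them seed faster, especially the weakest, so your samples would read too low. Keep filtering the monomer on the day, since a plate with positive blanks costs you a week.

Reserve enough of one monomer batch for the whole study, mix cases and controls on every plate, and book two extra weeks for repeats. Run the samples your thesis most depends on first.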